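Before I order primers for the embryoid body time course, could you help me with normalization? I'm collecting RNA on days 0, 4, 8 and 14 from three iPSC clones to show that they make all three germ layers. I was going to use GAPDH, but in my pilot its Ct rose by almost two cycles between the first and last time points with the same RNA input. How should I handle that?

Replace GAPDH with the geometric mean of two or three validated reference genes. Its drift is plausible as glycolysis falls during differentiation, and two cycles would inflate your late markers almost fourfold.

Order intron-spanning primers for TBP, RPL13A, YWHAZ, PPIA and HMBS, and check for 90 to 110% efficiency. Test them across all days and clones, rank them with geNorm or NormFinder, and keep the best, ideally varying by about half a cycle or less.

Try your pilot cDNA first. If every candidate rises together, suspect RNA quality, quantification or reverse transcription, so check integrity, treat with DNase and measure input by fluorescence.

Report each clone relative to its own day 0, but use delta Ct for markers undetectable at baseline, where fold changes are meaningless.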